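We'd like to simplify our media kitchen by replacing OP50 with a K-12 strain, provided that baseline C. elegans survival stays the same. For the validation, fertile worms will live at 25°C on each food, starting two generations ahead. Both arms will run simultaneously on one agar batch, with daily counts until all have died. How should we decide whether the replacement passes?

Most people would worry about batch variation, but your shared agar and simultaneous arms cover that.

My concern is that a single verdict must represent the whole life course. An aggregate can sit nearly still while one of its ingredients moves sharply. In biofilm assays, for instance, growth on a well's floor can rise markedly yet hardly shift total staining when the ring at the waterline dominates.

For you, late deaths are that ring. Food at 25°C mostly shifts mortality before about day 10, and the survival curves later close up or cross. A default logrank test could pass a replacement that moves your baseline by 15%.

Specify in advance an early-weighted Wilcoxon test (`rho = 1` in `survdiff`), stratified over ideally five or more trials, with logrank also reported. Decide how much change in mean lifespan you can tolerate, since no logrank p-value puts a ceiling on it. Approve the switch only if the confidence interval for the Kaplan-Meier mean difference lies within that tolerance, and neither Wilcoxon nor the daily mortality plots reveal an early difference.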